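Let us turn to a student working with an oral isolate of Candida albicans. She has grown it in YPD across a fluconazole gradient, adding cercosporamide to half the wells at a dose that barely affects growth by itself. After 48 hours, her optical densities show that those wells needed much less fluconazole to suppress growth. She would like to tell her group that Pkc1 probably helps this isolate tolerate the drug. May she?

Growth in a mixture reflects both what the inhibitor does to its target and any interference between the compounds. That is why we ask about compatibility for every partner drug. Had she used terbinafine, we would want staurosporine, since cercosporamide can give a false negative there and reportedly shields hypersensitive mutants.

But her plates contain fluconazole. It also blocks ergosterol synthesis, yet cercosporamide is known to enhance it, and her own wells show sensitization. So yes, she may read the result in the ordinary way, as support for Pkc1 involvement, with proof awaiting genetics.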